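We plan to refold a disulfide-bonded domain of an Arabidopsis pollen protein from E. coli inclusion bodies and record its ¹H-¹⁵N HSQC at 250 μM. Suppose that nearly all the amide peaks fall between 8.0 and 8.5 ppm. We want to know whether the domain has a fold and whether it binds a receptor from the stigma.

Slower tumbling broadens peaks, so a large particle can show only its flexible segments. Clustered peaks therefore cannot prove disorder. The refolded worm domain TGM-D1 gives such peaks, yet shows many dispersed ones at 20 μM in 10 mM CHAPS, probably because it otherwise aggregates. For the pollen domain, start by making both changes and checking for dispersion. Detergent might hide binding, so separately add 1.2 equivalents of unlabeled domain to ¹⁵N-labeled receptor without CHAPS, following intensities and shifts against a nonbinding control. Revisit refolding if the dilute CHAPS spectrum stays clustered.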